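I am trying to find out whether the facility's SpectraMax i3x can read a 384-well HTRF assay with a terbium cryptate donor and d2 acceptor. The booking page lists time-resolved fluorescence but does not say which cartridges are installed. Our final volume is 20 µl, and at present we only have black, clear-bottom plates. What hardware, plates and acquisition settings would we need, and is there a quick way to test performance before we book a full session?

Yes, the i3x can read terbium/d2 HTRF, provided the dedicated HTRF detection cartridge is installed. The standard time-resolved fluorescence cartridge is not a substitute, so the booking page does not settle it. Ask the facility for a photo of the cartridge label or the list shown in SoftMax Pro.

Get solid white, low-volume 384-well plates, which suit 20 µl. Your black, clear-bottom plates will give much less signal and could make a good assay look poor. If you need them for adherent cells, stimulate and lyse there, then transfer to white plates for detection.

Start from the preconfigured HTRF protocol in SoftMax Pro and check the following:

- Use a top read with the lid and seal removed.
- Excitation should be about 340 nm, with donor emission near 620 nm and acceptor emission at 665 nm.
- Keep the preset timing initially. Expect a delay of tens of microseconds, integration of a few hundred microseconds and roughly 30 pulses or more per well.
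- Run the plate and read-height optimizations on a bright well containing 20 µl, since height matters at this volume.

For a quick test, ask for a 15-minute slot and bring a plate already incubated according to the kit instructions. Include buffer blanks, the kit's negative control, donor-only wells, a triplicate standard curve and 8 to 12 wells each of high and low controls. No cells are needed.

Calculate 10,000 times the 665/620 ratio for each well. You want donor counts well above the blank, replicate CVs below 10%, Z′ above 0.5 and a curve resembling the datasheet, although absolute ratios differ between readers. In competitive assays such as IP1 or cAMP, the ratio falls as analyte rises.

If the cartridge is missing, look for an HTRF-capable PHERAstar, CLARIOstar, EnVision or Spark nearby. Most HTRF signals are stable for hours, so you can usually carry the same sealed plate over.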